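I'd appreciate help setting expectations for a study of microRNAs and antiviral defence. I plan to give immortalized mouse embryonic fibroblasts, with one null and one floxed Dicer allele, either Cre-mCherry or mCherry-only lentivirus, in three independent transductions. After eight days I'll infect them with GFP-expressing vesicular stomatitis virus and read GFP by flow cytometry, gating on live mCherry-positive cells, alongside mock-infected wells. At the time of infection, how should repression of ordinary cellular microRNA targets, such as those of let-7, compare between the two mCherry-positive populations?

Deleting Dicer stops new microRNA production but leaves existing Argonaute-bound microRNAs working, some for days, so the question is whether eight days is enough. Allowing roughly two to three days for Cre expression, excision and loss of Dicer protein leaves five or so for decay and dilution. Immortalized fibroblasts generally keep dividing without Dicer, albeit more slowly, and even three to five doublings would leave only about 3–12% of the starting pool before counting decay. Preserving normal repression would require nearly complete arrest together with very slow turnover, which is unlikely here.

Cells that escape excision could also outgrow the rest, but there is only one allele to delete and your gate selects Cre-expressing cells, so they should remain a minority.

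At infection, expect repression of let-7 and other canonical microRNA targets to be strongly reduced in the Cre-mCherry population and intact in the mCherry-only population. A little residual activity from abundant microRNAs is possible. A sensitive let-7 reporter or a target with many sites, such as Hmga2, should rise clearly, whereas many ordinary targets will rise less than twofold because they were only modestly repressed to begin with.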